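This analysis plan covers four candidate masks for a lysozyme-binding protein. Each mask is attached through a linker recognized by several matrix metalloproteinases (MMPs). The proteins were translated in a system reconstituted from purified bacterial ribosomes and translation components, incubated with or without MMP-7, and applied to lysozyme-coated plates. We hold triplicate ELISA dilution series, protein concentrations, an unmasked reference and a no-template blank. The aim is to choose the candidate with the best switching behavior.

Candidates will be ranked directly from their ELISA signals. At equal protein concentrations within the linear range, leak will be calculated as (undigested − blank)/(unmasked − blank). Recovery will use the same formula with the digested reading in place of the undigested one. Among candidates that recover to roughly the reference level, we will select the least leaky and report its replicate spread.

Such a ranking misleads when the production host has already cut the linker. HEK-293T, for example, makes MMP-2, -11, -15, -16 and -17, and can leave a well-masked protein almost fully active. Marimastat suppresses this only partly, whereas deleting the five genes can eliminate it. The evidence is narrow and laboratories disagree, so any later move into cells should include a western blot for cleavage before digestion.

These samples came from purified translation components and were assayed on coated plastic. Neither stage supplies host MMPs. No inhibitor arm or edited cell line is needed, and binding before digestion will count against the mask itself.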